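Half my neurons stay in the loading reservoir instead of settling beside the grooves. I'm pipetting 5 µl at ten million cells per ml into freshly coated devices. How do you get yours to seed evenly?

Try the same number of cells in less liquid, about 2 µl at 25 million per ml, delivered right at the channel mouth with both reservoirs emptied. A typical main channel, 100 µm high, holds only 1 to 2 µl, so leaving half of a 5 µl load outside is expected. If the density beside the grooves is already adequate, keep your concentration and just reduce the volume.

Watch one device under the microscope for the first minute to see whether anything else needs fixing:

- If cells barely enter, leftover medium is probably opposing the flow. Empty both connected reservoirs immediately before loading, keeping the channel itself wet, and aim the tip into its opening.
- If cells race through to the far reservoir, the flow is too fast for them to settle. Load 1 µl from each end in quick succession to balance it.
- If cells pile up at the entrance, look for clumps or a bubble. Pass the suspension through a 40 µm strainer before the final spin, and flush out bubbles with medium before seeding.
- If cells spread well but leave when you top up, they have not attached. Wait longer and check the coating, rinsing polylysine three times through the channel before conditioning with medium.

After loading, leave the devices in a humidified dish in the incubator for 15 to 20 minutes, or about 30 for human stem cell derived neurons. Confirm attachment, then fill both reservoirs gently and equally, usually with 100 to 150 µl each. Remix the suspension before every device, because it settles quickly.

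If cells fill the channel but sit too far from the grooves, tilt the device by 20 to 30 degrees during attachment, with the groove wall downhill and both channel ends level. If liquid will not enter at all, plasma treat the next batch and wet it immediately.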